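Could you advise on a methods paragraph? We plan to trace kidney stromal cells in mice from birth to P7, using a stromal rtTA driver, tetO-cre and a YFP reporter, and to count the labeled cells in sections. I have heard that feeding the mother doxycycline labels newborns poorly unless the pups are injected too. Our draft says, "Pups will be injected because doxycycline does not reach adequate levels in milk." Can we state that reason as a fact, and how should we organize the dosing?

The usual approach is to give the nursing mother doxycycline chow, and its flaw is that it can leave many target cells unlabeled, making a lineage look smaller than it is. Bench experience shows that it labels far fewer cells than adding a pup injection in first-week lung mesenchyme of Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice, though that experience puts no figure on the gap.

You cannot state the milk explanation as fact. Milk may carry too little drug, but it is also possible that a mother newly on chow builds up drug too slowly. Injecting the pups helps in either case. Your tissue, driver and reporter also differ, so check the benefit in your mice.

1. Keep a few pregnant females on ordinary food. At birth, switch them to chow with 625 mg doxycycline per kg and continue to P7.
2. On the day of birth, weigh the pups and give half of each litter one intraperitoneal dose of 100 mg/kg. The volume in microliters is dose times weight in grams, divided by concentration in mg/mL. At 10 mg/mL in sterile saline, a 1.6 g pup needs 16 µL.
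3. Give the other half vehicle. Use a 30-gauge or finer needle for both groups, and watch for leakage.
4. Keep separate, undosed animals of the same genotype, which should show only rare YFP cells.
5. At P7, compare the fraction of driver-expressing cells carrying YFP. Fate-marker proportions among labeled cells cannot measure efficiency.
6. If coverage is poor even with injection, check technique, drug and genotypes, then try repeat dosing.

Keep the injection unless chow alone labels about as well, and describe the labeling as spanning the week. Replace your sentence with, "Pups will be injected because maternal chow alone under-labels neonatal lung mesenchyme, possibly through limited milk transfer or slow drug buildup in the mother."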